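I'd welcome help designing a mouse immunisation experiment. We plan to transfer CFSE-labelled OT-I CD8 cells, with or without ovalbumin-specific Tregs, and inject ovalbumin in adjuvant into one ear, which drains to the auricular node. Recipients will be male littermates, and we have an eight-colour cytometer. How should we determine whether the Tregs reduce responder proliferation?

Bear in mind that your cells will be made in one place and continually removed from it. Any such pool reports the balance of the two processes, and vigorous production can leave little to see. Growing yeast offer an example: an enzyme reporting self-digestion can stay near background while the process is active, probably because cell division keeps diluting it.

Your equivalent of dilution is the departure of divided cells from the auricular node. If controls lose them faster, their response will look weak, and you might conclude that Tregs do nothing or even help.

In one infection model, antigen-specific Tregs appear to slow that departure while also restricting division. A lone harvest, even on day 3, can then show extra responders and extra CFSE dilution despite suppression. Whether this extends to CD8 cells and adjuvant needs checking.

First run responders alone to find when they start dividing, reach the spleen and decline in the node. Cover that window with daily harvests, using days 3, 4 and 5 as a first guess and three to five mice per group per day. Compare absolute numbers and CFSE profiles in node, spleen and ear. Conclude that proliferation is reduced if dilution is lower and counts fall across sites without increased apoptosis.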